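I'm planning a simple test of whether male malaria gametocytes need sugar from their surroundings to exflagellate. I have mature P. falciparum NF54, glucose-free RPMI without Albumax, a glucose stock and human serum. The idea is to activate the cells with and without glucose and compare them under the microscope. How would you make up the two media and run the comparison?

Make both with 0.1% human serum, which is 10 µL per 10 mL of your RPMI. Add 2 g/L glucose to one and nothing to the other.

The serum level decides whether this comparison works. At the customary 10%, exflagellation is full even when you add no glucose. With no serum, counts vary widely between experiments, including in the glucose-rich control. At 0.1%, you get maximal exflagellation with glucose and none without it. That trace contributes an estimated 5 µM glucose, against roughly 100 µM for a half-maximal response.

Wash each half of the cells three times in its assigned medium, kept warm. Then move them to room temperature in the same medium plus 100 µM xanthurenic acid, and count exflagellation centres 20 minutes later. Deprived males round up and then arrest, so a round cell is not a positive. Set aside some of the same culture with glucose and 10% serum to show what a full response looks like.

For the two test arms, use 0.1% serum at every step.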